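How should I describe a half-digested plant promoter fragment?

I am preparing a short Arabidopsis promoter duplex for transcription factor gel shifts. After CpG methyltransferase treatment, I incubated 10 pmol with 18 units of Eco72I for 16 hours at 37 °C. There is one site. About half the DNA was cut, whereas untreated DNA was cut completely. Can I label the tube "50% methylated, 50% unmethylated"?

First run the same digest on synthetic versions of your fragment methylated on only the top strand and only the bottom strand. At your dose of 1.8 units per pmol, expect each to look much like your sample, very roughly half cut. People often assume that one methyl will block Eco72I because it sits beside the cleavage point, or because the enzyme excess looks modest on paper. Neither argument holds.

Include unmethylated and doubly methylated duplexes, which should be completely cut and almost untouched, respectively. Then use C = N + hH, where C is the sample's cut fraction, N and H are its unmethylated and hemimethylated fractions, and h is the cut fraction of the single-methyl controls. The evidence for h being 0.5 is thin, so use your own value.

With C and h both near 0.5, your proposed label fits, but so does a tube in which every molecule is hemimethylated. MspJI cleavage would confirm methylation without settling this. For interpretable gel shifts, remethylate until C/h, the upper limit on incomplete methylation, is acceptably small.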